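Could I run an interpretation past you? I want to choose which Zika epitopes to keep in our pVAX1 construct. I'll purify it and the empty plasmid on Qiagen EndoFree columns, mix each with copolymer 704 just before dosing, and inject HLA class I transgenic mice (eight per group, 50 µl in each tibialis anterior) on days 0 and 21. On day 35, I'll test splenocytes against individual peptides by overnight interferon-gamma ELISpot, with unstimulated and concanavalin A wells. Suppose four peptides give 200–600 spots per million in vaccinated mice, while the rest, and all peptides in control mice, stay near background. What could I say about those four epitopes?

With plasmid grown in bacteria, my first thought is endotoxin boosting the response. But EndoFree preparations carry very little, and the empty vector gets the same purification and copolymer. Besides, innate stimulation wouldn't single out four peptides two weeks after the boost while leaving the other wells at background, so that doesn't affect the reading.

At 200–600 spots per million, you have solid, vaccine-induced, peptide-specific interferon-gamma responses, most likely from CD8 T cells if these are short class I peptides. That means those four epitopes are expressed from the construct, processed and presented well enough to prime T cells in these mice. I'd keep all four for your protection studies.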